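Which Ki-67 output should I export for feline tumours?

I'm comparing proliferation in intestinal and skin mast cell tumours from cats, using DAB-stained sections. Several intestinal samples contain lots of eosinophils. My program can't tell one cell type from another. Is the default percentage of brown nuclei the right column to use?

Look at those eosinophils first. Granulocytes often stain faintly and nonspecifically, which can inflate both percent positive and total positives per area. If yours are tinted, grade nuclei by central DAB intensity and set a strong cutoff on inflamed slides that excludes granulocytes but retains clearly labelled tumour nuclei. Report strong nuclei divided by tumour area in mm², keeping the percentage alongside. If they are unstained, expect dilution instead. This approach comes from dogs and isn't proven tumour-specific, so check it in your cats with manual counts or KIT/Ki-67 double labelling.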